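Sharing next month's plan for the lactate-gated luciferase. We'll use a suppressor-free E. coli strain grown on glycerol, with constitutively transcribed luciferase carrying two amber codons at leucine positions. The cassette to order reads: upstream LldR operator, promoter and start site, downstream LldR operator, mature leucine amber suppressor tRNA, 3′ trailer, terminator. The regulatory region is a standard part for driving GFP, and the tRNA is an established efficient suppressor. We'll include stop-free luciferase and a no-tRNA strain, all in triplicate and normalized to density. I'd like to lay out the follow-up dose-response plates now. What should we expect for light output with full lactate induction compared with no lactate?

Lactate should raise transcription of the suppressor, and requiring two readthrough events should keep modest leak fairly dark. Glycerol avoids glucose repression, and inserting leucine restores the original protein. Lactate also feeds the cells and could change light output metabolically, but your stop-free luciferase will reveal that.

I'm less comfortable carrying over the promoter's performance with GFP. The downstream operator lies after the start site, so it becomes part of the RNA. In a GFP message, that is just untranslated sequence. Here it is joined directly to the mature tRNA and must be removed precisely by RNase P. You have provided a 3′ trailer, but the natural 5′ leader is missing, so the suppressor's established efficiency belongs to a different precursor.

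Would that matter? RNase P accepts many leaders because it mainly recognizes the folded tRNA. However, this operator is roughly palindromic, so its RNA could form a hairpin against the acceptor stem or compete with tRNA folding. Either could reduce the supply of mature suppressor, and two amber codons would roughly square the penalty: fivefold less readthrough at each means about twenty-five-fold less light. Your controls would both behave normally without identifying the cause.

My expectation is therefore a weak rise with full lactate, possibly with both conditions close to the no-tRNA background. I'm only moderately confident, since processing depends on the exact junction, but I wouldn't design plates around the GFP induction range. Before ordering, insert the tRNA's natural 5′ leader between the operator and the mature sequence, which makes a clear increase more likely. Then compare zero and full lactate once before fixing the dose-response layout.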